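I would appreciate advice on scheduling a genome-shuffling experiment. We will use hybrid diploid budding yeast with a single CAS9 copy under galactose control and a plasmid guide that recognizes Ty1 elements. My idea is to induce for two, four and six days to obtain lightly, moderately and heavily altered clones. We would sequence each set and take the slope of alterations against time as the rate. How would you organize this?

I would replace the series of days with one induction lasting hours. In hybrids built like yours, survivors of days on galactose carry about three alterations on average, and so do cells induced for a few hours. You should therefore not expect three graded sets. The large difference is in survival: most cells live through a brief induction, whereas galactose plates kill about 99.9%.

The slope would also mislead you. Most long-term survivors no longer have CAS9, and you cannot tell when they lost it, so your time axis would not represent their exposure to cutting.

Start by growing the strain with its guide plasmid and no galactose. Spread part of that culture on glucose, because you need to know which changes arise merely from carrying the system. Put the remainder into liquid 2% galactose for 2 or 4 hours, and then spread it on glucose to shut off induction.

Next, pick colonies from both sets of plates. A sensible follow-up is to let them lose the guide plasmid and sequence the plasmid-free derivatives. In each genome, count rearrangements together with loss of heterozygosity, where a region retains only one parent's version.

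For the rate, calculate events per induced clone and subtract events per uninduced clone. Treating all the induced events as products of one division makes this an approximate rate per division, though leftover Cas9 could keep cutting on glucose and inflate it.

Should you put some cells through a long induction anyway, do not dismiss survivors lacking CAS9 as untouched. They are worth sequencing, with the recombination or chromosome loss that removed the gene recorded in its own column, but they stay out of the rate calculation.

To obtain your lightly and heavily altered groups, sequence the briefly induced clones and sort them by the counts you find.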